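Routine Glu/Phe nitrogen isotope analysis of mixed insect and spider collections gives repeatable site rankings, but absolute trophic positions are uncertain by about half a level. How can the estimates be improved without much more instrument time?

I would spend the effort on calibrating the equation, because its constants probably contribute more error than your measurements. The usual trophic discrimination factor (TDF) of 7.6‰ varies among consumers, and the producer Glu minus Phe offset varies by a few per mil. At level 3, a 1.5‰ error in TDF costs roughly 0.4 of a level, whereas 0.5‰ of measurement error costs less than 0.1.

First, stop pooling spiders with insects, and analyse the same few families at every site. Mixed samples are weighted by each taxon's amino acid contribution, and spiders appear to add only about 1.9‰, so they read about 0.75 of a level too low. Count their step separately: position = 2 + (Glu − Phe − producer offset − 1.9)/7.6. Pooling five to ten individuals within a taxon averages out individual variation without extra runs.

Next, anchor each site with about three pools of a strict herbivore, such as leaf-chewing caterpillars, avoiding omnivorous bugs and detritivores. Their Glu minus Phe difference, less 7.6‰, gives the local producer offset. This replaces the assumed plant offset, provided herbivore and predator belong to the same food chain. Near water or C4 vegetation, sample those chains too and weight the baseline by diet, since conventional offsets are about −8.4‰ for C3 plants, −0.4‰ for C4 plants and +3.4‰ for algae. Bulk δ13C often helps estimate the mixture.

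Then measure the TDF once for your main spider and predatory insect, as the spider value is uncertain, especially for web builders. Rear about five juveniles of each on one constant prey until their mass has increased at least fivefold, and analyse both predator and food. Apply each result only to that predator's own feeding step. If rearing is impractical, use field predators with well-known diets.

You can recover the instrument time by injecting in duplicate if you now use triplicates, adding a third only when they differ by over 1‰. Finally, propagate baseline, TDF and analytical errors by Monte Carlo simulation, allowing a standard deviation of 1.4‰ for the spider step. Try this on your existing data first, as it will show which calibration buys the most. Around 0.2 to 0.3 of a level is a reasonable target.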